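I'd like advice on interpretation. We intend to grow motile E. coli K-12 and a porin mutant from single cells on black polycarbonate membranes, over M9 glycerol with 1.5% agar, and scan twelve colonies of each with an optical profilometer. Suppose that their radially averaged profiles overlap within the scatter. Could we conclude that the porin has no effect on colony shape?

Ask first where that scatter would come from, given that your cells live one layer above the gel. Firmness underneath doesn't guarantee confinement on top, and when individuals can roam while a structure is forming, each structure turns out differently.

On PVDF over glucose medium, flagellar movement makes K-12 colonies irregular despite the hard agar. Your membrane and medium are untested, but I'd suspect the same. Overlapping profiles might then mean only that wandering cells had buried a modest porin effect in noise.

Since 1.5% agar can't be trusted to stop E. coli on a membrane, make the comparison in a ΔfliC parent, with its phase-variable adhesins left alone. First image that parent and the wild type on polycarbonate at 24 hours, looking for circular outlines and equal profiles in every direction. If the deletion strain passes, introduce the porin mutation and compare local slopes across independent replicates. Overlap would then argue against any effect larger than the remaining scatter.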